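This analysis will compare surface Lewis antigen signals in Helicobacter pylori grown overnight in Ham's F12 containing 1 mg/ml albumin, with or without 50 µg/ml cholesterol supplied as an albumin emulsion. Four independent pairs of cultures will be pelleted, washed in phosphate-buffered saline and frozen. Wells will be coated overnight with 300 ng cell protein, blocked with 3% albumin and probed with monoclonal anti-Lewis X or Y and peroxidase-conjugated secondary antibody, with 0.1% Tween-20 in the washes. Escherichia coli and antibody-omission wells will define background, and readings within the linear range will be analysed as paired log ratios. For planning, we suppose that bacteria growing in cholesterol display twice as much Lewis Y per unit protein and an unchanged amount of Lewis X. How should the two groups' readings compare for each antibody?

Because you coat equal protein and read within the linear range, the background-corrected signals should follow antigen per unit protein, provided the two kinds of cell behave similarly on the plate.

I did consider whether cholesterol carried over from the medium could alter antibody binding by itself. To mislead you, it would have to create or cancel a twofold difference in Lewis Y. Washing removes most of the emulsion, and the remainder is heavily diluted for coating and then meets albumin blocking and repeated Tween washes. H. pylori does incorporate cholesterol and convert it to glucosides, but these sit in the membrane, while the Lewis epitopes are on O-chains projecting from it. A large effect on one antibody that spared the closely related other epitope is unlikely. If you later need to show that growth is required, you could add cholesterol to chilled control cells just before washing.

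The other possibility is that cholesterol-grown cells coat differently, or retain a different amount of lipopolysaccharide through freezing and detergent washing. Both groups receive the same handling and are largely the same material, so I would expect any difference to be modest beside a doubling. A general change in retention would also move Lewis X and Lewis Y together, which makes Lewis X a useful internal check.

You should therefore expect the cholesterol cultures to give about twice the background-corrected Lewis Y reading of their partners, and about the same Lewis X reading. The paired log2 ratios should be near 1 for Lewis Y and near 0 for Lewis X, or 0.30 and 0 in base ten. Make the comparison within each antibody, since their absolute signals depend on their own affinities.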